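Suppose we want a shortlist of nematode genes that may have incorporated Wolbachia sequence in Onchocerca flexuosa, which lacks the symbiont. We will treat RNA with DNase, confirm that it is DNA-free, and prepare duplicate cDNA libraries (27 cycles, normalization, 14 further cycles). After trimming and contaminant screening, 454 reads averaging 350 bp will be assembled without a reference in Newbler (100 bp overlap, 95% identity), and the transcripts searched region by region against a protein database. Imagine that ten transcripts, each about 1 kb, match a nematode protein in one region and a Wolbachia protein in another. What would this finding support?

A transcript with two different protein matches could come from a composite gene, or its parts could have been joined during preparation. The source of the Wolbachia-like sequence comes first. DNA-free RNA makes genomic carryover unlikely, and this species has no symbiont to contribute transcripts. Foreign RNA would have to survive screening and specifically resemble Wolbachia. Provided the matches are clearly closer to Wolbachia than to other bacteria or nematode homologues, transcription of anciently transferred DNA is the likeliest source.

The junctions are less secure. Misassembly requires unrelated transcripts to share 100 bp at 95% identity, which should be uncommon outside repeats. PCR chimeras are more plausible, because 41 total cycles allow incomplete products to prime on other templates. A 350 bp read cannot cover a whole 1 kb transcript, so a join may depend on very few reads, and even a low chimera rate could account for some of ten candidates. However, the same accidental breakpoint should seldom arise in independently amplified libraries, so the duplicates offer a useful check. This uncertainty would undermine a claim of ten proven fusions, but it is acceptable in a screen for candidates.

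The finding therefore supports the intended shortlist of ten genes that may have incorporated Wolbachia sequence, without establishing fusion proteins or function. Candidates with junction-spanning reads in both libraries should rank highest, and each should be confirmed by genomic PCR and RT-PCR on fresh RNA, with sequencing across the junction.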